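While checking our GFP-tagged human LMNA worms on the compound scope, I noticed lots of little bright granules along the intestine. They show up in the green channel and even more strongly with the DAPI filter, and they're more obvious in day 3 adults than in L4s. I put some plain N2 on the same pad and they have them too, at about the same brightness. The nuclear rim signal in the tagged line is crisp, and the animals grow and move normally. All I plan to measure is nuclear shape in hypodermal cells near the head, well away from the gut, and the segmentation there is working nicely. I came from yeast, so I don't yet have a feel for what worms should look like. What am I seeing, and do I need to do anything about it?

Those are gut granules, and you don't need to do anything about them. They are lysosome-related organelles in the intestinal cells, and they are naturally autofluorescent, especially under UV excitation, which is why they look brightest with the DAPI filter. They normally become more conspicuous as larvae mature into adults. Seeing the same brightness in N2 was exactly the right control, because it shows that they have nothing to do with your lamin fusion.

With crisp rims, healthy animals and good segmentation away from the gut, you can carry on as you are. If the front of the intestine ever creeps into the frame, crop it out before thresholding so that it doesn't shift an automatic cutoff. Flipping to the DAPI filter is also a handy way to identify a doubtful spot, since gut granules are bright there and GFP is usually faint. Should you later want intestinal nuclei, a narrow bandpass GFP emission filter will reduce the background considerably compared with a longpass one.

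The bit of worm biology that does matter for your measurement is age. Hypodermal nuclei become more wrinkled and lobed as adults get older, even in wild type, so compare animals of the same age grown at the same temperature. Picking L4s and counting the next day as day 1 of adulthood is an easy way to match them.

Try to image soon after mounting, too. If a worm suddenly glows blue throughout its body, it is dying on the pad and should be left out of your measurements.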